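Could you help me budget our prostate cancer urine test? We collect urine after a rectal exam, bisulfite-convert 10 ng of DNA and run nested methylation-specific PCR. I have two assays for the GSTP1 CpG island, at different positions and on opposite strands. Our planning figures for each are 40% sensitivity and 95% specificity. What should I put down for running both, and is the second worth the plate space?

Put down about 57% sensitivity and 92% specificity, and reserve the space. With so little tumor DNA, these assays will often detect different patients, even after a rectal exam. Fragmentation separates their regions and conversion separates their strands, so one can receive a template when the other gets none.

1. Calculate the independent yield from the positive rates: U = a + b − ab = 0.64.
2. Discount modestly for shared tumor shedding. With M as the higher rate, M + 0.7(U − M) gives 0.57.
3. Do the same for controls. Two false positive rates of 5% become about 8%.
4. Pilot both assays on real urine. Call GSTP1 positive if either amplifies, keep the stronger signal and score the island once.
5. Replace 0.7 with (C − M)/(U − M), using the pilot's rates, where C is the combined rate. Bootstrap patients for an interval, because the starting factor rests on thin evidence and pairs vary widely.

Keep both if the extra cancers justify the extra false positives, then recheck your panel threshold.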